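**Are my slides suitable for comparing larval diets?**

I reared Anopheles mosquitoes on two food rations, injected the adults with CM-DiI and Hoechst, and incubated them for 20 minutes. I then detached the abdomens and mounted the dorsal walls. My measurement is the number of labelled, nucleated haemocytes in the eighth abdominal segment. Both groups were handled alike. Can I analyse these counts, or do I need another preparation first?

**Best answer:** You can analyse the counts you have.

The time to worry about dissection with this dye is when the cells of interest lie in the thorax, at its junction with the abdomen or in the first abdominal segment. Flight muscle torn during preparation takes up CM-DiI, and the resulting fluorescence obscures haemocytes close by. For those sites, you would leave the mosquito in one piece and count through its dorsal cuticle.

You are scoring segment eight, at the opposite end of the abdomen. There is no flight muscle beside those cells to mask them, and intact and dissected preparations give similar counts there. Detaching the abdomen is no reason to repeat your experiment or adjust the numbers upward.

Carry on in the ordinary way. Apply the same segment boundaries and cell criteria to every slide, preferably without knowing which ration it represents. Record one total per mosquito and compare the diets, allowing for any shared rearing trays. State your conclusion for the eighth segment, since that is what you measured.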